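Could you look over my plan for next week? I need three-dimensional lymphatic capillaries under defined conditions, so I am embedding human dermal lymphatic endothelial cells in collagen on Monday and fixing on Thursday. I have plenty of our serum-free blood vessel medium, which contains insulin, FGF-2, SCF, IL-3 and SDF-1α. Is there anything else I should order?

Yes, order forskolin, IBMX, SB239063 and tubacin. Your medium by itself will give mainly cords with few lumens, and these seem to break up instead of maturing.

On Monday, supplement it with 100 µM IBMX and 10 µM of each other drug to oppose regression, and feed immediately after polymerization. Repeat that complete feed on Wednesday. By Thursday, expect branched, open tubes, with no VEGF-C or phorbol ester required. Only one laboratory's work supports this recipe, so leave several wells without drugs and compare lumens in CD31-stained confocal cross-sections.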